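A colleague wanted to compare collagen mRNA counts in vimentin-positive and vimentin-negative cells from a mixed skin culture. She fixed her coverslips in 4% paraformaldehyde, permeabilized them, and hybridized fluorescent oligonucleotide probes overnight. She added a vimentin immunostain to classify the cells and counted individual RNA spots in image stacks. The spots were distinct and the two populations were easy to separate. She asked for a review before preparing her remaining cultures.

Fixing in paraformaldehyde is the usual approach, and its flaw in RNA-vimentin work is that it can depress proximity ligation counts without dimming either stain. That matters when tagged probes have hybridized in living cells and contacts are detected by ligation. There, the fixative can be chosen for the protein, and methanol followed by acetone is preferred for vimentin.

Her probes went on after fixation, and she counts their fluorescence directly. The vimentin antibody only sorts cells into two groups, so no RNA spot depends on a reaction with it. This is conventional in situ hybridization, for which paraformaldehyde is an appropriate fixative.

She should continue as planned, keeping fixation, hybridization and imaging settings constant. She should set the spot threshold with the help of a negative control probe, and the vimentin threshold with a sample lacking primary antibody. She can then count spots through the full depth of each cell and compare the populations across independent cultures. Nothing here calls for a change of fixative.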